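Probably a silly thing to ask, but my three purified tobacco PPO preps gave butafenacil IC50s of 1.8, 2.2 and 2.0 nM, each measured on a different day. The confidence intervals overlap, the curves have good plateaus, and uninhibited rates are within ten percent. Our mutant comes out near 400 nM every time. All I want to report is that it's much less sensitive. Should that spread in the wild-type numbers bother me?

No, that's excellent agreement. Values of 1.8 to 2.2 nM from separate preps on separate days are well within normal assay variation, and tiny beside a roughly 200-fold shift.

Report the wild-type IC50 as 2.0 ± 0.2 nM (mean ± SD, three independent preparations), give the mutant in the same form, and say it was about 200-fold less sensitive to butafenacil under your assay conditions. Include the enzyme and substrate concentrations in the methods. If the enzyme is itself in the low nanomolar range, the wild-type IC50 may understate the inhibitor's potency, which would only strengthen your conclusion. Go ahead and write it up.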